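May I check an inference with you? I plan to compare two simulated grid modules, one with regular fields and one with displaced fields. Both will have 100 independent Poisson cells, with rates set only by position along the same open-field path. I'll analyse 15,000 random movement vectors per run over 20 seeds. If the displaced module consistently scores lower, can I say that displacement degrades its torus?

You are applying one sampling rule to two populations, which can mislead when it suits them unequally. That happens between recordings and plain simulations: random time points largely lose a recorded torus but bring out a Poisson one, probably because only the recording is most reliable at shared oscillation peaks.

For that handicap to arise, one contender must be of the kind that random sampling penalises. Both of yours are independent Poisson populations driven by position alone, the very case in which random sampling works well.

So yes, that result would support your conclusion for this model. Keep the random draws, process both modules identically, and report the scores for loops and the enclosed cavity with their spread across seeds.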